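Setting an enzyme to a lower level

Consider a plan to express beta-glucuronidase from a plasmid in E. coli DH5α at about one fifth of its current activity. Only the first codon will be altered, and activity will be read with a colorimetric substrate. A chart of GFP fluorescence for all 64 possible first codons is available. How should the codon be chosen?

Choose it from measurements on the glucuronidase gene itself. In DH5α, a codon's strength relative to ATG differs among plasmid-borne GFP, RFP and lacZ. ATG leads in all three and TTG equals or exceeds GTG, but the ratios can move about twofold with the same upstream sequence, and roughly tenfold when that differs too. Noncanonical codons even change rank: CAA produces no detectable GFP, yet surpasses GTG in lacZ with matching upstream parts.

Begin by inspecting about ten codons on either side of the start for in-frame ATG, GTG or TTG. Next, construct five versions, beginning with ATG, TTG, GTG, CAA and the stop codon TAA. Assay three sequence-verified clones of each at the same growth phase, and divide each mean activity per unit of cell density by the ATG mean. Appreciable activity from TAA or CAA suggests a second start.

Where these ratios agree acceptably with the chart, use it to select candidates near 0.2 and measure the one you adopt. Where they disagree, or no candidate comes close, replace the start with NNN and screen clones for one fifth of the parent's activity.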